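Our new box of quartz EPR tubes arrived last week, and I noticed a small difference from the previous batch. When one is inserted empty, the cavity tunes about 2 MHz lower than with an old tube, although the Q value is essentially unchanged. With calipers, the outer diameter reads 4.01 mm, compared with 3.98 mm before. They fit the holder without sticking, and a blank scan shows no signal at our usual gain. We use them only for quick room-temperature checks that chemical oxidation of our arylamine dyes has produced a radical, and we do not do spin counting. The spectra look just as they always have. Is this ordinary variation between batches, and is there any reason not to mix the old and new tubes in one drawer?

Yes, this is ordinary batch variation, and you can keep the old and new tubes in one drawer.

Quartz lowers the cavity's resonant frequency, so a tube with slightly more material in its wall tunes slightly lower. At X-band, 2 MHz is only about 0.02%, and the 0.03 mm difference in diameter is close to the accuracy of most calipers. You have also checked the things that matter: the tubes fit, the Q is unchanged and the blank is clean.

Just tune for each sample as usual. If you overlay spectra, a 2 MHz drop in frequency moves a signal near g = 2 down by about 0.07 mT, so use each scan's recorded frequency to align them or calculate g. Should you ever take up spin counting, use tubes with matching inner diameters for the sample and standard, since the bore sets how much solution sits in the cavity. For checking whether an oxidation has produced a radical, the two batches are interchangeable.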